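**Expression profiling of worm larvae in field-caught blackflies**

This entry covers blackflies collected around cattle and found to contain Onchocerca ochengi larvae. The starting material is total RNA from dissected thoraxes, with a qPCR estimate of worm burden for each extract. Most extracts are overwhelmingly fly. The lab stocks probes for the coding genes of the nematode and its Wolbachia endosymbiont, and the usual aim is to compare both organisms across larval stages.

Reads in these projects come from library fragments retained by the baits, along with whatever survives washing. That can include enough multimapping rRNA to dominate worm reads, even while Wolbachia reads are 90% coding.

1. Split the RNA unless material is limiting. Capture Wolbachia from total RNA libraries and worms from poly(A)-selected ones, because selection raises the countable share of worm-mapped reads from roughly 20-30% to about half. Skip selection if you need untailed transcripts.

2. Match baits to the counting annotation, since unbaited genes are mostly lost. Screen against fly and worm rRNA, and omit rRNA-overlapping genes from counts. Screening may not stop carryover, whose cause is unsettled.

3. Set depth to desired counts / (target-mapped fraction × coding fraction), plus a duplicate allowance. Use low estimates for light burdens, which perform worst.

4. Pilot the lightest burden and recalculate, because these figures are provisional and labs disagree. Map all three organisms jointly, keeping multimappers to reveal rRNA.

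5. Subsample the finished data to confirm that gene detection plateaus, since weakly expressed genes disappear first.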